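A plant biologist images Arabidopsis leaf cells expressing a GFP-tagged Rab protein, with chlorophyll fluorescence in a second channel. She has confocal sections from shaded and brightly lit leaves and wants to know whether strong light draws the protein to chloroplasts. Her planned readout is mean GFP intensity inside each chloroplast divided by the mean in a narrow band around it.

Write this readout as E = I/B, inside over band. Rabs ride vesicles, which can stop beside a chloroplast. Such arrivals leave I and overlap unchanged but add intensity a to the band. Since I/(B + a) < I/B, recruitment reads as loss.

What arrival does reduce is distance. Therefore, draw intensity profiles across chloroplasts under both light conditions. If GFP peaks lie outside, measure each punctum's distance to the nearest chloroplast edge. Crowding also shortens distances, so calculate D = mean observed distance − mean distance after randomly repositioning puncta within the same cytoplasm. Lower D in strong light indicates accumulation nearby.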